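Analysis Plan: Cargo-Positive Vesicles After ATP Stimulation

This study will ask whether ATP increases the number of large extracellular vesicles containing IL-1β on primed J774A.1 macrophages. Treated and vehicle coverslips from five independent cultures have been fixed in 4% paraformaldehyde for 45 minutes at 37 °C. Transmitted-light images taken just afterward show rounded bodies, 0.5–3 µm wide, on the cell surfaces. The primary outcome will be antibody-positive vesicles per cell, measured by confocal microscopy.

Permeabilization will use 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, followed by one careful PBS wash. Conventional 0.1% Triton is unsuitable because fixed vesicles can detach at only 0.01% SDS plus 0.004% Triton, making secretion appear low. The 5% serum block, both hour-long antibody incubations and all later washes will be detergent-free. Both groups will be processed together.

Because support for these concentrations is limited to one cell line and marker, a pilot will check internal signal against isotype and no-detergent controls. Any increase will be small and remain well below the detaching mixture.

We will score positive bodies larger than 0.5 µm that lack nuclear fragments by DAPI. Mean counts and the proportion of vesicle-bearing cells will be compared, paired by culture.

Counts will be reported as minimum values, since even this procedure can remove roughly half the vesicles. Each group's retention will be calculated as transmitted-light vesicles per cell after staining divided by the post-fixation value. Unequal retention will be flagged as confounding the comparison.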